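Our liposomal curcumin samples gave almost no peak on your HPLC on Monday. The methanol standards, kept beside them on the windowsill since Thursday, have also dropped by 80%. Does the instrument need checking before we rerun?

Probably not. Curcumin is light sensitive, and four days on a windowsill could explain both losses. It also degrades in neutral or alkaline buffer, which may be why the liposomes fared worse. A fresh standard will settle it.

1. Make a new methanol stock from powder, in amber glass or foil, and inject a dilution alongside the old standard, detecting at about 425 nm.
2. If the fresh standard gives its previous area and retention time, go ahead. If it is also low, have us check the wavelength, lamp and injector before you use any samples.
3. Replace the windowsill standards and samples, using a fresh preparation or an aliquot kept cold and dark.
4. Dissolve the liposomes in at least nine volumes of methanol, vortex, spin and inject the supernatant. If only these read low, spike empty liposomes with a known amount of curcumin and extract them identically. Poor recovery points to extraction, while good recovery suggests poor loading or degradation during storage.

In future, keep stocks in the dark at −20 °C and dilute standards on the day. Store liposomes wrapped in foil at 4 °C, ideally at pH 6 to 6.5, and assay an aliquot straight after preparation so you have a starting value.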